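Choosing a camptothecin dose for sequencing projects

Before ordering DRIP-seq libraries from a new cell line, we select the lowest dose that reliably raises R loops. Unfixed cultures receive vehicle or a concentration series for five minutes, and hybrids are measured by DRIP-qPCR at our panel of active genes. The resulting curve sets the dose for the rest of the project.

1. Remove the drug and rinse with PBS. Do not lyse yet, because SDS converts trapped topoisomerase I into lasting nicks that likely let hybrids escape, flattening the curve.
2. Give every culture 15 minutes in fresh medium at 37°C. This is the critical step, since it lets the enzyme reseal DNA.
3. Scrape into SDS/proteinase K promptly, because hybrids may fade with further delay.
4. Before choosing a dose, compare against directly lysed cultures, expecting weaker induction in those. The interval is not established for every line or concentration.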